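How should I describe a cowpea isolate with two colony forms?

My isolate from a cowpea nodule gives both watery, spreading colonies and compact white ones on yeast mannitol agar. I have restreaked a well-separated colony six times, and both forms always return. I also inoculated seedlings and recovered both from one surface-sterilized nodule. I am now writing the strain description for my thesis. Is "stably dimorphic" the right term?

Not yet. Two bacteria can cling together, found one colony and share a nodule, so a mixture could pass both your checks.

Suspend one colony in buffer containing sodium deoxycholate and vortex at maximum speed for five minutes. The concentration isn't established, so try several dilute ones beside a detergent-free control, choosing one that spares both forms. Dilution-plate, incubate at least a week, and subculture several colonies of each form. Lines that breed true and have different BOX-PCR fingerprints are separate strains. Consider dimorphism if they match genetically, especially if dispersed cells still produce both forms.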